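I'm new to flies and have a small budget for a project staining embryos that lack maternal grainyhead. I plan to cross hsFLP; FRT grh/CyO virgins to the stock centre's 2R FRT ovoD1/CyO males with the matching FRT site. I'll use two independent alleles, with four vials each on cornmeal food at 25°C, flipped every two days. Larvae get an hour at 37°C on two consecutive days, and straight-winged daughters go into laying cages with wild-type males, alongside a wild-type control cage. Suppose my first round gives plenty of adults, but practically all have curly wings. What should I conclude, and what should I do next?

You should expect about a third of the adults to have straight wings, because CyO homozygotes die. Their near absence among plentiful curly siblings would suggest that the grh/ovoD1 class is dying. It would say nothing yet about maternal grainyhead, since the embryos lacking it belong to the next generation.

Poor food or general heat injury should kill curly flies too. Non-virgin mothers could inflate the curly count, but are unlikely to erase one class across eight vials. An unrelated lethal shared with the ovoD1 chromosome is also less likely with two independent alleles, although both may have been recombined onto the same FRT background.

Could the lethal be grh itself? Read as a complementation test, your result shows one chromosome giving almost no survivors over two independent alleles of an essential gene. The ovo gene normally lies on the X, so this 2R chromosome carries an insertion, which might have disrupted grh. That would explain both crosses at once, although wing counts cannot locate a lesion. Harmful somatic clones are the alternative, and they require induction, so leave your next flips unshocked. If straight wings remain absent, treat this ovoD1 chromosome as lethal over grh, and spend nothing on more vials or alleles.

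Plan to use a matching FRT ubi-GFP chromosome instead. Cross it to your hsFLP; FRT grh/CyO virgins, shock the larvae, and cage straight-winged virgin daughters with wild-type males. Germ cells that become homozygous for grh lose GFP, so pick the nonfluorescent embryos before fixing, using wild-type eggs as your dark reference. Nothing now removes the other eggs, so you will need large collections.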